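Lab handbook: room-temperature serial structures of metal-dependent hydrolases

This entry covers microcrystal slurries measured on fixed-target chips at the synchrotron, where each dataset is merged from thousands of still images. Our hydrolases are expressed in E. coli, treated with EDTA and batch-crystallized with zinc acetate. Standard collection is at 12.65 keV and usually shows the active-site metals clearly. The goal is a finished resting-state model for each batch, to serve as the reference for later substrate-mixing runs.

1. Treat the metal as unknown. Host manganese can persist through EDTA and zinc addition, and nobody knows how often. It gives anomalous peaks at 12.65 keV and refines convincingly as slightly depleted zinc.

2. Wash some slurry in metal-free liquor and record its fluorescence. Washing reduces dissolved zinc, which also emits at 8.64 keV. Manganese appears at 5.90 keV.

3. Alternate chips between 12.65 and 9.50 keV, because bracketing zinc's 9.66 keV edge tests each site individually. Load every chip from one slurry, since no crystal is measured twice and batches may differ.

4. Merge each energy with Friedel mates apart, then calculate anomalous maps with shared model phases and resolution. Use sulfur peaks for calibration, because noise varies between merges.

5. Divide low-energy by high-energy peak heights. These follow f″, so expect roughly 0.2 for zinc, 1.6 for manganese and intermediate values for mixtures.

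6. Match any rising peak to the spectrum, because iron, cobalt, nickel and copper rise as well.

7. Refine the reference model only now, since later structures will inherit its metal. Mark untested assignments as provisional.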